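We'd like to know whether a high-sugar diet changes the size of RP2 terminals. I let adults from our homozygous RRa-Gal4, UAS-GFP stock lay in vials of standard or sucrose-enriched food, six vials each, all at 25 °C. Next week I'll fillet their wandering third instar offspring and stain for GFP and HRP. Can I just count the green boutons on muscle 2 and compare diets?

Most people would count the GFP-positive boutons and compare the groups, and that is right here. RRa-Gal4 causes trouble when an outcross leaves third instars with a single driver-GFP chromosome, because labeling then tends to shrink to aCC on muscle 1. Your larvae are bred within the homozygous stock. They have two copies on either diet, so RP2 should be visible and no extra genetics is needed.

Code the slides, image muscle 2 in the same abdominal segments throughout, and count boutons continuous with the labeled RP2 axon. HRP will also show other inputs, which you should leave out. Reports of this driver's pattern differ between labs, so confirm in your first fillets that RP2 is labeled on both foods.

Sugar-rich food can slow development and reduce body size, so collect by wandering stage and measure muscle area alongside bouton number. Average the hemisegments within each larva, then estimate the diet effect with vial as a random factor. Report the difference with its confidence interval.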